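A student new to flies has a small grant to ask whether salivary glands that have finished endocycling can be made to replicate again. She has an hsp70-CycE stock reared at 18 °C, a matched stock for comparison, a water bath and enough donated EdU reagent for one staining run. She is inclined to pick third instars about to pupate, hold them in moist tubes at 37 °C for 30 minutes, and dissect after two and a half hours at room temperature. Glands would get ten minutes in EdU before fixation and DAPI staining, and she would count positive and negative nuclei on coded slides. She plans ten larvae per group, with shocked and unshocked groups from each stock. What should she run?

The most plausible outcome that could mislead is a set of blank slides. Glands this old should have largely stopped replicating, so three groups are expected to be negative, and the fourth may be too if the tissue no longer responds to Cyclin E. With a beginner's dissections and a single staining run, that result would look exactly like spoiled reagent or a failed detection reaction. The small diploid cells of the imaginal ring may incorporate EdU, but they are easily lost in dissection and say less about labelling in large polytene cells. Glands from younger, feeding larvae are still endocycling and would provide that evidence cheaply.

Other worries are already covered. Heat alone could alter replication, but the shocked comparison stock tests for this. Leaky expression should be low at 18 °C, and the unshocked transgenic group would reveal any effect of it. Residual endocycles in larvae picked slightly early would likewise appear in the unshocked groups. Gland destruction comes many hours after pupariation, too late to matter here.

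The timing is reasonable, though less certain. Sustained Cyclin E can block replication licensing, but one brief shock should give a transient rise, and two and a half hours allows for recovery and protein synthesis. Ten minutes of EdU should suffice in polytene nuclei. Dividing forty larvae among several time points would weaken the main comparison, particularly since the larva, rather than the nucleus, is the independent unit.

She should run the four groups as planned, adding a few glands from feeding early third instars to the same EdU and detection mixes. If these label, an excess of positive polytene nuclei confined to the shocked hsp70-CycE group supports renewed DNA synthesis, while blank older glands mean that this particular pulse did not restart it. If nothing labels, the run leaves the question open.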